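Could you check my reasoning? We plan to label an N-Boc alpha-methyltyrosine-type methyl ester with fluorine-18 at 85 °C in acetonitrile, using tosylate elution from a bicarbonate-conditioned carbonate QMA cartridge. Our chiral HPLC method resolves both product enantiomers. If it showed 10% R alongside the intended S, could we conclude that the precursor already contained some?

Yes, though it is sensible to ask whether a reactive step could create the extra form itself. An aryl azide meant for click chemistry, for instance, can also modify a reactive protein cysteine. Ordinary Boc tyrosine-type methyl esters do become nearly racemic during labeling, probably because base removes the alpha proton. Tosylate barely helps, bicarbonate conditioning makes its eluate more basic, and bulkier protection appears to work much better.

That route needs a hydrogen on the stereocenter, however, and yours carries a methyl group instead. The eluate's base cannot invert it. Keep your protecting groups and cartridge procedure, and read the 10% R as inherited from the precursor.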